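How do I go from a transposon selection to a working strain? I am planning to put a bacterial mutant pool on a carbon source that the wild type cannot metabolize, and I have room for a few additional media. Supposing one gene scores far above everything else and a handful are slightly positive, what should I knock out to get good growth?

Knock out the leader first, but keep that handful. Enrichment is relative, and when most of a pool cannot grow, a huge score can belong to a poor grower. Test an in-frame deletion against the wild type in replicate, with your compound as the only carbon source.

Spend your spare media on related substrates and a control carbon source. Among regulators that are positive on the target, fitness above 1 and t above 4 on at least one test substrate is a workable filter. A good partner candidate is strongly enriched on a related substrate but not the control, and has catabolic neighbors or homologs with relevant targets.

If the leader's deletion grows poorly, add the partner deletion even if it does nothing alone. Single insertions do not test pairs, and in Ralstonia on glutarate just such a pair gives robust growth. How widely that holds is unknown, so compare your double with both singles and wild type for lag, rate and final density, on related substrates too.

Keep a single that meets your needs. Otherwise try the double, and if that also fails, retest clones from the enriched pool.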